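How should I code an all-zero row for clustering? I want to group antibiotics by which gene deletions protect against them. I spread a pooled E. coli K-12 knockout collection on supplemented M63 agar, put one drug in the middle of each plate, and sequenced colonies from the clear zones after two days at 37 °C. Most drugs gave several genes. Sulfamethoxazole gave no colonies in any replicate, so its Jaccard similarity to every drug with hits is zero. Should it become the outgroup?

Best answer: Most people would keep the zeros and let that drug branch off alone, but code them as missing for now. Sulfonamide-resistant mutants can stay partly inhibited inside the zone and need about a week to appear, although two days generally suffices for other classes. Your replicates would all share that false negative. Repeat the sulfamethoxazole plates beside parent-only controls, score both on day seven, and cluster using genes found in at least two separate colonies. Seven days is a working endpoint, so photograph daily to see when the excess over controls levels off.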